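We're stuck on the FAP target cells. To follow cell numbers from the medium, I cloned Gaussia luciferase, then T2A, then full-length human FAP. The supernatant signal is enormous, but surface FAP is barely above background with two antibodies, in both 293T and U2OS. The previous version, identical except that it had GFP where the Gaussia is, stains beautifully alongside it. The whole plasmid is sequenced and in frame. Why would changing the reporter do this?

My best bet is gene order. Placing a type II membrane protein such as FAP after a secreted protein and 2A can nearly abolish surface display while secretion looks normal. The mechanism is uncertain, but Gaussia has a signal peptide, whereas GFP does not, so the ribosome is already docked at the ER translocon when it reaches T2A. FAP, whose N-terminus must stay in the cytosol, may then insert incorrectly, or failed skipping may leave a fusion that is retained or secreted.

Run an anti-FAP western on lysate and medium, alongside the GFP version. FAP normally runs at roughly 90 to 95 kDa, so a band about 20 kDa larger that also stains for Gaussia indicates a fusion. Smaller or absent FAP suggests failed insertion or degradation, while abundant FAP in the medium suggests release.

I would rebuild now as FAP, T2A, Gaussia, removing FAP's stop codon and keeping Gaussia's signal peptide. This leaves a tail on FAP's extracellular catalytic end, which probably matters far less than the order, but check enzyme activity if you need it. If the tail interferes, use FAP, IRES, Gaussia, so that each protein starts translation independently. You have ample signal to tolerate lower expression after the IRES. Separate promoters would also work.

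Compare surface staining and luciferase secretion in 293T cells at 48 hours before making lines. If you need targets sooner, add a separate Gaussia vector to your working GFP-T2A-FAP cells.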